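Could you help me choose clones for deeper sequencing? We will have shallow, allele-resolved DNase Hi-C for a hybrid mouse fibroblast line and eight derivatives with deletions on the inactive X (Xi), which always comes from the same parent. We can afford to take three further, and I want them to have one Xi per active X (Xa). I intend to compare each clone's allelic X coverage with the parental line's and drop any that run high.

Screen the clones using only pairs that join different chromosomes. Pairs within a chromosome raise apparent Xi abundance by about 10–20%, and if an edited clone's inflation exceeds its parent's, your comparison will leave a false gain.

From each library's interchromosomal read ends, calculate (Xi/Xa) divided by (Xi-parent/Xa-parent counts genome-wide). Cells with one of each X land within a few percent of 1. Should a clone look unbalanced, check its genomic DNA and karyotype before dropping it. Choose your three from those near 1, and confirm one copy of each X by karyotyping.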